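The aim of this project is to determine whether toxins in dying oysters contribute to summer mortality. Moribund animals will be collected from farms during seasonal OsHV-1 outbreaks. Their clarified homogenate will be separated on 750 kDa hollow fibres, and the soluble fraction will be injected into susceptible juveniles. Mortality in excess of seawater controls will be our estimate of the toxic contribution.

Excess deaths can be assigned to toxins only if the injected fraction is noninfectious. A 750 kDa permeate keeps some 5% of the OsHV-1 genomes and is lethal by injection. A twentieth of a dose of millions may still saturate mortality, so even equal killing by feed and permeate would not demonstrate a toxin.

We will therefore filter at 750 kDa and again at 500 kDa, a sequence that brings viral DNA down to traces or below. If uneven pore size is what lets virus through, merely replacing the first module would be unlikely to help.

Before the main experiment, we will process about 10 ml of homogenate at full strength, readjust each fraction to that volume, and use qPCR on feed, retentate and permeate to calculate genomes per injection. Juveniles will receive 100 µl of permeate, feed or seawater. We will monitor survival and assay both dead and surviving animals for OsHV-1.

Any batch that infects its recipients will be excluded from the toxin estimate. Only excess deaths without viral multiplication will be taken forward for toxin identification.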